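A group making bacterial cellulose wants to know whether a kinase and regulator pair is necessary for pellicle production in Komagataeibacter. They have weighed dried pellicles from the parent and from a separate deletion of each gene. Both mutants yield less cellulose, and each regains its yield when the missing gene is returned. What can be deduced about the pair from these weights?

Write each mutant's shortfall as L + U, where L comes from losing the system and U from its unpaired protein. Complementation cancels both terms, so matching, rescuable shortfalls are possible even when L is zero. Deleting both genes removes U and isolates L.

Therefore, build a clean double deletion and weigh its pellicles alongside the others. A shortfall rescued by both genes shows that normal yield requires the pair. A confidence interval excluding any meaningful shortfall shows it is dispensable here. How often U matters is unknown, so measure it.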